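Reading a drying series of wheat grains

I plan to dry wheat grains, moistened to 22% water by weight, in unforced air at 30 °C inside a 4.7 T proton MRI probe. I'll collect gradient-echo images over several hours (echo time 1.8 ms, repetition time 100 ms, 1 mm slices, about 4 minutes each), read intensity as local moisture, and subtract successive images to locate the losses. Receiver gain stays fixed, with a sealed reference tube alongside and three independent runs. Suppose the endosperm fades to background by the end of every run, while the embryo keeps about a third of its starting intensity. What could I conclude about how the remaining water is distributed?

Let's start with how much water can leave. A grain with roughly 40 mg of dry matter holds about 11 mg of water at 22%. Room air dries it towards perhaps 10–12%, so about 5 mg remains even at equilibrium, and probably more after only hours. An endosperm at background is therefore far from empty.

Now we set signal decay against our 1.8 ms echo. As starch dries, its water loses mobility and T2* falls from roughly a millisecond or two to a few tenths. At 0.4 ms, only about 1% of the signal survives. Our subtractions will count that immobilisation as water loss, and fixed gain and a reference tube cannot correct it.

The embryo also contains roughly 10–15% oil, whose protons stay mobile during drying. Against an initial water content of perhaps 20–30%, oil could supply the whole remaining third.

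So we can conclude that the embryo retains mobile protons, probably largely oil, but not that the remaining water concentrates there. Most is probably still in the endosperm, which makes up over 80% of the grain. To map it, we need ultrashort-echo or single-point imaging with water and oil separated, calibrated against weighed and oven-dried tissue.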